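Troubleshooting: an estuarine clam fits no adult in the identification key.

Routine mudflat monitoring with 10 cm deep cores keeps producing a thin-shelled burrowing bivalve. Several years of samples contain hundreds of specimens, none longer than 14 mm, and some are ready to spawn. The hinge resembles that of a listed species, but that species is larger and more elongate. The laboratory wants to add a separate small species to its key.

**Possible cause.** The cores may catch only the younger part of a population. Spawning need not end growth or shape change, and years of identical coring repeat the same blind spot.

**Main check.** Excavate broad plots well below core depth and sieve the layers separately. Compare lengths by method, noting area and depth processed. Also revisit archived bulk samples, especially shells assigned to the larger species.

**Supporting checks.** Plot shell proportions against length to see whether the small form grades into the elongate one. Confirm any link with DNA or the larval shell, which later growth does not reshape. Divide 3 by the total cored area for an approximate 95% upper limit on the density of uncaught large clams. Half a square metre permits six per square metre, or more if they cluster, and deeper mud remains untested.

**Resolution.** Matching size limits in extensive deep samples support a truly small clam. Until then, list observed maximum and spawning size separately, and label final size and outline unconfirmed. Field evidence for this problem is limited, so do not assume that larger adults exist.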